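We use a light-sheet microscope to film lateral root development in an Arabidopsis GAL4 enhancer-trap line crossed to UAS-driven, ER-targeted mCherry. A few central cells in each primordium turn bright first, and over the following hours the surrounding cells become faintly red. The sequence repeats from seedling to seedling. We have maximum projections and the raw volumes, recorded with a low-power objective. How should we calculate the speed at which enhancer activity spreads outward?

First find out whether enhancer activity spreads at all. Some of the product of an ER-targeted mCherry gene can end up free in the cytosol and travel through plasmodesmata. As a fixed source brightens, more neighbors can cross your detection threshold, giving a repeatable outward wave. Neither GAL4 amplification nor light-sheet imaging protects against this.

1. Set the projections aside, because they superimpose cytoplasm on nuclei. Inspect single planes through the nuclei of the faint cells. If your objective cannot resolve them, image primordia at matching stages in thin confocal sections at high magnification. Choose the exposure for the faint cells, even if the center saturates.
2. Classify each layer at each stage. This is the decisive step. Protein in the ER outlines a dark nucleus and forms a network, whereas free protein lights up both nucleus and cytoplasm. A glow unrelated to cell borders is probably scattered or out-of-focus light.
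3. Measure brightness against distance from the central cells. Free signal that weakens outward from an ER-labeled core indicates movement. The gradient by itself cannot settle the matter.
4. Draw the boundary at each time around cells with clear ER labeling. Track divisions, since daughters inherit labeled ER and can enlarge the patch without new activation. List cells with only free signal as likely recipients in which low expression is still possible.
5. Cross the same driver to UAS-driven ER-targeted YFP or a bulky tandem fluorophore, and image at comparable sensitivity. If the faint front disappears, it was probably an artifact. RNA in situ hybridization provides an independent check.

Calculate a speed, as boundary distance against time, only if ER labeling reaches new cells beyond what division and growth explain. No validated brightness cutoff can replace this scoring. Symplastically isolated cells may show little halo, so examine early and late primordia separately.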